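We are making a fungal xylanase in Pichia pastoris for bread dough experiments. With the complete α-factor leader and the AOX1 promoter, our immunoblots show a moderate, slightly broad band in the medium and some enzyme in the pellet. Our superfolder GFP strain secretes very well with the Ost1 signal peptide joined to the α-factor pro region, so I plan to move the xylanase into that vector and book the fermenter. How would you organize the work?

Compare three leaders on the xylanase itself before booking anything: Ost1 alone, your hybrid and the complete α-factor leader. Rankings change with the protein, even among fluorescent ones, and labs disagree, so your present construct could still win.

GFP is a poor guide because it has a particular difficulty entering the endoplasmic reticulum posttranslationally. The pro region helps with that, whereas cotranslational Ost1 avoids it. Combining them works nicely for GFP in Pichia, yet yields less than Ost1 alone in wild-type Saccharomyces cerevisiae, with greater loss through Vps10.

Integrate each construct as a single copy at the same locus. In the direct fusion, preserve signal peptidase cleavage and omit the Kex2 site and spacer. Induce at your intended production level, then immunoblot medium and cells, normalized to biomass.

Next, check cleavage by size or mass spectrometry, removing any N-linked glycans first. Your broad band could reflect glycosylation or retained leader. Direct Ost1 fusions tend to be processed more cleanly, so the darkest band may not be the best product. Ferment whichever strain gives the most correctly processed enzyme.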